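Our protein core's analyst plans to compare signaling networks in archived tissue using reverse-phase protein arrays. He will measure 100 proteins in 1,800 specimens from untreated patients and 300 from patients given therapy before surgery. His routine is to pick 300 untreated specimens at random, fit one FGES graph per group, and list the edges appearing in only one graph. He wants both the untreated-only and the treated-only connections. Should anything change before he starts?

Two things should change. One graph per group almost always scores below the better resampling scheme, admittedly on metrics that reward graded scores. He also shouldn't shrink the untreated group for both questions. On area under the ROC curve (AUROC), full-size bootstrapping ties or leads for the larger group's own edges, while size matching ties or leads for the smaller group's.

The revised procedure runs as follows.

1. Draw many bootstrap samples, with replacement, of 1,800 untreated specimens and of 300 treated specimens. Fit FGES to each. Call an edge's rates of appearance U and T.
2. Rank untreated-only edges by U − T. Precision can be low, and weak edges shared by both groups may rise to the top when the treated sample overlooks them.
3. Draw many sets of 300 untreated specimens without replacement, fit each, and call the appearance rate M.
4. Rank treated-only edges by T − M. Matching improves AUROC in this direction on biomedical data with artificial differences, although precision-recall and cross entropy sometimes deteriorate.

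His sixfold ratio is inside the tenfold range over which the rule holds. Its reach to truly different patient groups is an open question, so he should also check it.

5. Split the untreated specimens into parts of about 1,543 and 257, preserving the ratio. In each part, shuffle the values of a few proteins across specimens, choosing different proteins for the two parts.
6. Shuffle each of those protein sets in its own copy of all 1,800 specimens, and fit two reference graphs. Score both schemes, in both directions, against the differences between these graphs.
7. Compare the schemes again on simulated array data with known networks, at 1,800 and 300.

If one scheme wins or ties both ways on his chosen metric, he should use only that one. If each wins in its expected direction, he should report U − T and T − M.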